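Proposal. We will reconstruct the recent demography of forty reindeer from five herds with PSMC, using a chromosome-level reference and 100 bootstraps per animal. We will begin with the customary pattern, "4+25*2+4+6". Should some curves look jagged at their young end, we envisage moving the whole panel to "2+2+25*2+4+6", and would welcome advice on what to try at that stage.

Review. Your fallback exchanges one blanket assumption for another. Wherever such an assumption is wrong, the fitted values shift to cover for it, often with no visible misfit. Polymer physicists meet this when they assume that a film cannot slip on its support: the extra flow is then reported as falsely low viscosity.

In your case the assumption is the interval pattern, and the casualty is recent population size. Splitting the first interval may repair the jagged curves while putting false peaks into previously clean ones, probably because fewer events support each estimate. You might merely move an apparent boom from one reindeer to another.

Please retain the unsplit runs, and add both "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6" for all forty, with other settings unchanged. Overlay each animal's curves and look for one interval towering over its neighbours. Adopt whichever pattern minimizes that feature in that genome, accepting a mixture across the panel, and run each animal's bootstraps with its selected pattern.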